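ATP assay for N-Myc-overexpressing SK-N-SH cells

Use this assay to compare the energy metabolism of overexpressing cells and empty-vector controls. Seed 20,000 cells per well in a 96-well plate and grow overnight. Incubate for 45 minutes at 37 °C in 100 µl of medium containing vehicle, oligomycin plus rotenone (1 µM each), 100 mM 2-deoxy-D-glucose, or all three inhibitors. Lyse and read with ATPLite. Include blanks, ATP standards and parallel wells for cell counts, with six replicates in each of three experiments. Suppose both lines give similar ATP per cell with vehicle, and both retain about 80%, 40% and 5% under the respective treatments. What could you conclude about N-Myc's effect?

The main difficulty is that ATPLite measures the size of the ATP pool, whereas energy metabolism is largely about flow through it. Cultured cells replace their ATP on a timescale of roughly minutes and match supply closely to demand. A line making and spending ATP twice as fast can therefore hold the same amount. That is a realistic possibility here, since N-Myc promotes costly biosynthesis as well as glycolysis and mitochondrial activity.

The inhibitors do not resolve this. Forty-five minutes spans many turnovers, so the 80% and 40% values mainly reflect how well the remaining pathway compensates and how far demand falls. They are not shares of normal production. With all three inhibitors, both lines have reached a floor near 5%, which they could have approached at very different speeds. Also, 100 mM deoxyglucose consumes ATP as it is phosphorylated and adds osmotic stress, so the 40% may overstate glycolytic dependence, although this applies to both lines.

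You can conclude that N-Myc does not detectably change ATP per cell or its maintenance after these 45-minute challenges, and that both lines are more sensitive to deoxyglucose than to mitochondrial inhibition. You cannot conclude that N-Myc leaves ATP production or energy metabolism unchanged, because substantially higher production and consumption could give these same results. To test that, measure oligomycin-sensitive oxygen consumption and lactate output or glycolytic proton efflux per cell. Following ATP over the first few minutes after complete blockade would also give an estimate of consumption.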